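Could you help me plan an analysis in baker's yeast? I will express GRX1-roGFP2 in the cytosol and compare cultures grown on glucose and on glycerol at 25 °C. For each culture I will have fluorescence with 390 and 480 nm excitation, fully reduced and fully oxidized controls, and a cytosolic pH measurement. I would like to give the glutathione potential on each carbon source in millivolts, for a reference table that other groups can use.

Your signal arises as the sensor's disulfide equilibrates with glutathione and changes its excitation spectrum. Fluorescence therefore gives a fraction oxidized, and the millivolt scale comes from the midpoint you supply. The customary −280 mV belongs to free roGFP2. Purified GRX1-roGFP2 titrates about 10 mV more negative, so borrowing that number may make your whole table about 10 mV too oxidizing. Whether the shift carries into yeast or is a titration bias is unsettled.

1. Purify your exact fusion and free roGFP2. Equilibrate them side by side for 2–3 hours in degassed mixtures of reduced and oxidized DTT (standard potential −323 mV) at pH 7.0 and 25 °C.
2. Calculate each protein's fraction oxidized, OxD, from its own endpoints.
3. Fit the midpoint E°′ to the buffer potentials with E = E°′ + 12.85 ln[OxD/(1 − OxD)].
4. Convert the yeast readings with the fusion's midpoint, then subtract 59.16 × (pH − 7) mV.

Print the midpoint and pH beside the table. If you cannot purify protein, use −290 mV and allow about 10 mV of extra uncertainty.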